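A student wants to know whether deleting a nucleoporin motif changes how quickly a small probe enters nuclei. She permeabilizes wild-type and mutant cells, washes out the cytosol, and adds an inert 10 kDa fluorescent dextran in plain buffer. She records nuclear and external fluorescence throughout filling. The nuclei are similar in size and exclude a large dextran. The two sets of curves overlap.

Cargo measurements can conceal damage when spare copies of a recycled carrier sustain delivery. This dextran enters by diffusion, so no carrier reserve exists to reduce.

Influx equals PA(Cout − Cin), where P is envelope permeability, A is its area, and C denotes concentration. Dividing by nuclear volume V and integrating gives normalized fluorescence F(t) = 1 − exp(−kt), with k = PA/V. For similarly sized nuclei, k therefore tracks permeability directly.

Fit k and compare independent preparations. Matching values mean that the deletion leaves this probe's passage unchanged within measurement precision.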